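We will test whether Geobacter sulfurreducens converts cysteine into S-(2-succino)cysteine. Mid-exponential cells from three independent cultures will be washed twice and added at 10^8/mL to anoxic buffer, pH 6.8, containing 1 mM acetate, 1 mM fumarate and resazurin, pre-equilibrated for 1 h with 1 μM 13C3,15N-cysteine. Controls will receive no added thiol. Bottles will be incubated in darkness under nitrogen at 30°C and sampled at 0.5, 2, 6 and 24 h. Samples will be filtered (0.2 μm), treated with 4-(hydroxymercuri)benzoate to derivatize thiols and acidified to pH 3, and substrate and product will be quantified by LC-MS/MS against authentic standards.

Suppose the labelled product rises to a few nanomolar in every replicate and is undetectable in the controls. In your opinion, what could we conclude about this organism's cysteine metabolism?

We could conclude that labelled S-(2-succino)cysteine formed in the bottles, but not that Geobacter made it. The result would establish nothing about the organism's cysteine metabolism.

The difficulty is that the buffer already contains both reactants. Cysteine thiolate adds spontaneously to the double bond of fumarate, giving exactly this product without an enzyme. The reaction is slow at pH 6.8, where only a few percent of the cysteine is thiolate, but very little reaction is needed. A few nanomolar is roughly 0.3% of the added cysteine. With 1 mM fumarate, reaching that in 24 h requires a rate constant of only about 3 × 10^-5 M^-1 s^-1, which is entirely plausible for uncatalysed addition. The cells will deplete fumarate over time, but the chemistry has an hour's head start, and anoxia helps keep the thiol in its reactive form.

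The planned controls cannot distinguish these explanations. Without labelled cysteine, they cannot yield labelled product by either route. The label identifies the precursor, but not what caused it to react, and spontaneous chemistry would also give good agreement between replicates and a rise over time.

Add cell-free bottles containing the same labelled cysteine and buffer, with identical pre-equilibration, sampling and derivatization. Take a sample at the moment cells are added, and include heat-killed cells. Measure fumarate and pH alongside cysteine, because live cells will change the reactant concentrations and therefore the chemical background.

Product formation clearly above the background expected at those concentrations, and lost on killing the cells, would support a cellular contribution. If the cell-free reaction accounts for the yield, there is no reason to invoke metabolism.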